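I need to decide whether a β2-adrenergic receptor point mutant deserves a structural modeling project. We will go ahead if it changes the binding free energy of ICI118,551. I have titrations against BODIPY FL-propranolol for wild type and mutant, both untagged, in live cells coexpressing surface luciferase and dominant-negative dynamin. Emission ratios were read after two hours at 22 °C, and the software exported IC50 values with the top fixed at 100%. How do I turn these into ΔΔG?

Repeat the titrations on ice before converting anything. At room temperature, low ICI118,551 concentrations raise β2 bystander BRET above the tracer-only level, and your fixed plateau would conceal that hump. The signal tracks surface receptor abundance, which can still grow when endocytosis is blocked. That mechanism is unconfirmed, and your mutant may respond differently, so an apparent energy difference might have nothing to do with binding.

1. Replot the existing points and look for a reproducible rise above 100%. Trimming it will not rescue the fit.
2. Incubate both constructs with 300 nM tracer and competitor for two hours on ice, alongside warm plates. Include tracer-free, tracer-only and saturating-competitor controls. Add substrate and read promptly without washing.
3. Subtract the tracer-free ratio, normalize to tracer alone, and fit monotonic cold curves. A persistent rise calls for an optical interference check without transfected receptor.
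4. Verify that longer incubation gives the same IC50, and measure each construct's tracer Kd on ice.
5. Calculate Ki = IC50/(1 + [tracer]/Kd), then ΔΔG = RT ln(Ki,mutant/Ki,wild type), with T near 273 K.

A positive value means weaker mutant binding at that temperature.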